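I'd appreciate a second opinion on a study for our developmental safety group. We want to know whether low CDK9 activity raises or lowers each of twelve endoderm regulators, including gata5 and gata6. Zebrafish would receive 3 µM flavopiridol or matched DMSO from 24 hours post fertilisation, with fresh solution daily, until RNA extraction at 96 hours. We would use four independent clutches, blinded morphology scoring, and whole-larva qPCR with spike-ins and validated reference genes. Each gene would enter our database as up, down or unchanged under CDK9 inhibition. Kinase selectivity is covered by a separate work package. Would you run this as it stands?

Matched DMSO handles the solvent, daily renewal limits drug decay, and four clutches give reasonable replication. A general fall in transcription could mislead normalisation, but spike-ins added per larva should expose that. Selectivity is being handled elsewhere.

What else happens over three days of flavopiridol? It initially blocks the release of paused polymerase, but inhibiting transcription also frees CDK9 from its inhibitory 7SK complex. Under sustained, partial inhibition, some genes may therefore fall and later rebound or overshoot. The exposure also spans much of liver, pancreas and gut development. Delayed larvae could retain high levels of early regulators, while smaller organs would lower the whole-larva signal without any change per cell. Since gata5 and gata6 are also expressed in the heart, their totals mix tissues as well.

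So a gene could read down at 48 hours and unchanged or up at 96, with both measurements technically correct. Morphology scoring would reveal delay, but neither it nor the reference genes could reconstruct that history. I can't say which genes would switch, but I think it quite likely that some labels would depend on the harvest time.

I would run this as a time course, adding harvests a few hours after dosing and at 48 and 72 hours post fertilisation, each with matched controls. I would also check the changed genes by in situ hybridisation to distinguish altered expression from missing tissue. Each database entry should give its direction at a stated dose and time, with the earliest sample taken as the best guide to the direct response.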